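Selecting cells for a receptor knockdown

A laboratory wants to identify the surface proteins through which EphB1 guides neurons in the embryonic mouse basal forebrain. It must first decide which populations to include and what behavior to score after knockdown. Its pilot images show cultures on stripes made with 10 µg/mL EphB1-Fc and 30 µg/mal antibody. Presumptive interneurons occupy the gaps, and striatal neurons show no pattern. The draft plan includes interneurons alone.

The amount of cue needed to trap a cell can exceed the amount needed to repel its neighbor. A pilot at a repulsion dose may therefore exclude a responsive population. Simply adding striatal neurons to the screen would not help, because a knockdown cannot abolish accumulation that the assay never produces.

Establish the baseline before choosing targets. Compare the pilot coating with 50 µg/mL EphB1-Fc preclustered with 80 µg/mL anti-human IgG. Accompany each with Fc alone at equal molarity and antibody concentration. Score the populations separately using Isl-1 staining, and express preference as somatic density on stripes divided by the summed densities on and off them.

Adopt the condition in which striatal preference exceeds 0.5, interneuron preference falls below it, and controls remain close to it. The higher dose is the likely choice. Knockdowns can then be scored as shifts toward 0.5 in either population, with motility measurements supporting any claim about arrest. Because the optimal coating has not been established, repeat the comparison whenever the protein lot or surface changes.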